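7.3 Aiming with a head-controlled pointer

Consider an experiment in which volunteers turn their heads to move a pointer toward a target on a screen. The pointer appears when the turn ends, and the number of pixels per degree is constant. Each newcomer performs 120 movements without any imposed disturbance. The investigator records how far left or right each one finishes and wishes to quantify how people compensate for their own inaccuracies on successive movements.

A newcomer's error series contains two phases: acquisition of the mapping, followed by steady performance. Acquisition produces large errors of one sign, which control a whole-series regression and can lower the estimated rate substantially. Correction of self-generated error should therefore be estimated from the second phase.

To identify it, fit a constant to an individual's last n errors by bisquare robust regression, for every n from 10 to 120. Compute the 95% confidence width of that constant:

W(n) = 2·t(0.975, n−1)·SE(n)

Additional settled movements generally reduce W, whereas acquisition movements increase it. Adopt the n that minimizes W, and robustly fit those errors with:

e[t+1] − e[t] = b0 + b1·e[t]

Present −b1 with its confidence interval and the movements analyzed. It approximates one minus the lag-one autocorrelation, so interpret it against shuffled steady-state errors.

Evidence for this rule is mainly simulated. Confirm that the chosen segment is flat and near zero, and that a later start gives a similar rate. The procedure is unsuitable for blocks with catch-trial perturbations, which restart learning.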